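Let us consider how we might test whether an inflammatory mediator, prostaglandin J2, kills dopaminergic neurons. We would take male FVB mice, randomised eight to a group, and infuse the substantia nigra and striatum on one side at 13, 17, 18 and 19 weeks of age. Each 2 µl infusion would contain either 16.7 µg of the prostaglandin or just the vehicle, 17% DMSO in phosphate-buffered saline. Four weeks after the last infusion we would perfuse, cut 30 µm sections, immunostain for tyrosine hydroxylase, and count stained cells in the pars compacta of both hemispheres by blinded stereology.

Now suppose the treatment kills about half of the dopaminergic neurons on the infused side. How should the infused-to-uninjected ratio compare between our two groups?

Tyrosine hydroxylase marks the dopaminergic neurons of the pars compacta, and stereology estimates their total number independently of cell size. Because the nigrostriatal pathway is almost entirely uncrossed, we can use each animal's uninjected side as its own reference. The vehicle group accounts for damage from the four rounds of infusion and the DMSO.

We might wonder whether some survivors would lose the enzyme and go uncounted. To escape the count they would have to remain essentially unstained four weeks after the last dose, since a paler cell still scores as one. Any that did would lower the treated ratio further, so they could exaggerate the loss but could not conceal the death we have supposed.

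We therefore expect an infused-to-uninjected ratio of about 0.5 in the prostaglandin group, against about 1.0 in the vehicle group, or slightly less if the infusions cause some injury. With counts typically varying by roughly 10–20% between animals, eight mice per group should separate these ratios clearly.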